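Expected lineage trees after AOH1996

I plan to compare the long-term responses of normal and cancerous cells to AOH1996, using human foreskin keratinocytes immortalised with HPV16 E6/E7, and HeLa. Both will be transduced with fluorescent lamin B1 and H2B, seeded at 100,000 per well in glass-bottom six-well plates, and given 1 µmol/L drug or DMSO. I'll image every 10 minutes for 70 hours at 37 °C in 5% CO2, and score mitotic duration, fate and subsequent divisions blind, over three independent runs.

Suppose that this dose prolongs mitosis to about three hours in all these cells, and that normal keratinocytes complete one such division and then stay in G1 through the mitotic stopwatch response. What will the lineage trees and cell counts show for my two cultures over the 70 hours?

Both cultures will probably keep cycling after the first prolonged mitosis. Your keratinocytes will not give the expected trees of one division followed by two arrested daughters.

The stopwatch works through 53BP1, USP28 and p53, which induces p21 to hold daughters in G1. HPV16 E6 drives p53 degradation, and E7 disables the Rb brake downstream. HeLa has the same defects through HPV18. Could immortalisation really matter that much? Telomerase alone would generally leave this pathway working, but E6/E7 removes the very response you want to compare.

Expect branching trees in both cultures, with roughly two or three rounds of three-hour mitoses in surviving lineages. Some branches will probably end in death or abnormal division as errors accumulate. Counts should lag behind DMSO, without a clean arrest plateau at twice the starting number. Any difference between the lines would not demonstrate cancer selectivity.

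Use early-passage primary keratinocytes, or a telomerase-immortalised line with verified p53 function, as the normal comparator. Those should roughly double once and then level off.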